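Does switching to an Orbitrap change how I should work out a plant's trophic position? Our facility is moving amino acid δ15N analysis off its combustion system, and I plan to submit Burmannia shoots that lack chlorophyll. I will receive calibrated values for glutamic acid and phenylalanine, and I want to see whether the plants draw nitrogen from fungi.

The arithmetic causes trouble whichever machine you use. Fully fungus-fed Japanese plants typically show about 10‰ enrichment in both compounds, and trophic position cancels it, making them resemble producers. Expect the same risk with yours.

Submit fungus-free shoots plus several autotrophs from each replicate 2 × 2 m plot. Calculate ε = target δ15N − plot autotroph mean, once per amino acid. Two values well outside the reference spread are compatible with fungal nitrogen, without proving amino acid uptake. Add the neighbours to your submission and interpret both ε values.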